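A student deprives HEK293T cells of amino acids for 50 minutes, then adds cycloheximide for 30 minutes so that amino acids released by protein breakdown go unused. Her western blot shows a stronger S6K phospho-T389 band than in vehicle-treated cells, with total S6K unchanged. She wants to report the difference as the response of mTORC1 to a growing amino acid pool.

**What else could have changed during those 30 minutes?**

The cells stopped making NPRL2, which belongs to the mTORC1 inhibitor GATOR1. The fraction remaining is 2^(−time/half-life), so a 15-minute half-life leaves one quarter. That loss could strengthen the band by itself. The half-life comes from overexpressed, tagged protein in one cell line, and causation is unproven, so amino acids may still contribute.

**Would rapamycin or a second translation inhibitor settle the matter?**

Neither would. Rapamycin removes the signal under both explanations, and any translation block prevents NPRL2 replacement. She would need to follow NPRL2, amino acids and phosphorylation over time, looking for an interval when the latter two rise while NPRL2 holds steady.

**Which experiment answers her original question?**

After the same starvation, she should omit the drug and restore amino acids, glutamine included, to normal medium concentrations with a warm, pH-neutral mixture. Glucose and any dialyzed serum stay constant. She should lyse at 10 minutes and compare phospho-T389 over total S6K with that of mock-treated starved cells.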